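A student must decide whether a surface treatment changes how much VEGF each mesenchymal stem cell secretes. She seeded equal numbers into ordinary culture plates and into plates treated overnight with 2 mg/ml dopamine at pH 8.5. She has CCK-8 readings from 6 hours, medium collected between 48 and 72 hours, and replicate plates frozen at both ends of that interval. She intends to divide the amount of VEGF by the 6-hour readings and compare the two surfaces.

**Does the 6-hour reading represent the cells that made the VEGF?**

It probably does not. On plastic that already supports growth, polydopamine alone boosts early attachment but slows division. The coated signal typically leads for roughly 12 hours, then drops behind over 24–72 hours because fewer cells accumulate, with activity per cell unchanged. This takes contact with the coating and is not seen with free polydopamine.

**How would her calculation mislead, and what should replace it?**

She would divide the output of a smaller population by a larger early reading, making coated cells look like poor secretors even if secretion were identical. She should count cells from DNA in the frozen plates and calculate secretion rate = VEGF amount / (mean of the 48- and 72-hour counts × 24 hours).

**How can she tell whether this applies to her plates?**

Evidence across laboratories is inconsistent, so she should repeat CCK-8 at 6, 24, 48 and 72 hours beside uncoated controls, with matching DNA counts. A crossover with steady blank-corrected signal per cell indicates fewer cells, and reduced EdU incorporation would confirm slower division.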